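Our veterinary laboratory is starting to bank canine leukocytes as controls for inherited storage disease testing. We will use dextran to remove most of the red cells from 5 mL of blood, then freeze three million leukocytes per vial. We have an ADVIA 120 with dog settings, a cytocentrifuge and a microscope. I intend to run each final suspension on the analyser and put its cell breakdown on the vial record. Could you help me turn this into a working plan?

Use your cytocentrifuge to obtain the breakdown. Isolated neutrophils give up some myeloperoxidase, which the ADVIA needs to identify them, and can then be reported as monocytes. Evidence for this is limited and may not transfer exactly to dogs, so include a local check.

1. Analyse each dog's untouched blood and save the plots.
2. Sediment gently, keeping the timing constant and the spins few.
3. Count the suspension in the baso channel, which does not rely on peroxidase. Divide three million by the cells per mL to get the mL per vial.
4. Stain a cytospin and classify 400 leukocytes. Multiply each fraction by three million, and mark the record as microscopy-derived. Small monocyte fractions will be approximate.
5. For the first dogs, compare the plots before and after isolation. Neutrophils sliding left on the peroxidase display, with a stable baso pattern, point to granule release.

Express enzyme activity per leukocyte, as leftover red cells dominate the protein, and read it alongside the microscopy differential.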